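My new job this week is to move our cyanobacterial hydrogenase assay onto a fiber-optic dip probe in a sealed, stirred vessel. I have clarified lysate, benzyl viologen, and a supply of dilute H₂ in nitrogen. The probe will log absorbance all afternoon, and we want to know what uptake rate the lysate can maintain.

My signal will arise from dye reduction by hydrogenase minus reoxidation by the lysate. A perfect seal leaves the lysate's own small molecules inside, and the trace could still flatten within roughly thirty minutes.

I will therefore desalt anaerobically, then supplement the protein with fresh reduced glutathione at 2.5 mM before injecting it. That may give about twice the top rate and hours of usable signal. Since this expectation rests on microplate work, I will check the probe's traces from one lysate with neither step, desalting alone, and both steps.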